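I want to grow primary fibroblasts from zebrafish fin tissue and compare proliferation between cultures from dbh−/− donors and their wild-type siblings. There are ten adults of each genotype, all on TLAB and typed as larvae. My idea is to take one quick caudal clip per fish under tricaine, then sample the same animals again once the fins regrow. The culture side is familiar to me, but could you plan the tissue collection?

Collect the tissue under 0.08 mg/ml tricaine, half the concentration in most fin clip protocols. Although your biopsies are for culture, the fish undergo the same procedure as for genotyping. After that procedure at 0.16 mg/ml, adult dbh homozygotes often die, while at 0.08 mg/ml they survive. This hasn't been formally tested and the reason is unknown, but losing mutant donors would also end your second round of sampling.

1. Check which allele you have. The problem is known for just one on TLAB. If yours differs, neither dose has been shown to be safe for it, so raise that with your veterinarian beforehand.

2. Lay out instruments, collection medium and labeled recovery tanks before netting anything, so that no fish waits in anesthetic while you deal with tissue.

3. Make up the 0.08 mg/ml bath for the homozygotes. Try it for the siblings too, which keeps anesthetic concentration from differing between your culture groups. Whether it takes them deep enough is something you will have to check.

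4. Anesthetize one fish at a time and test for a response to touch. Cut only when there is none.

5. Take a small clip, handle the animal gently and move it straight into fresh system water. Don't add photography or other measurements, because experience with a quick clip says little about longer procedures.

6. For each donor, note how deeply it was anesthetized, how long it was exposed, how it recovered and whether it survived. Coded tank labels will keep your expectations out of the scoring.

7. Decode the labels and compare the two genotypes before you schedule the repeat biopsy.

Should fish remain reactive, or mutants die disproportionately, suspend collection and go over the drug and your technique with the veterinarian. If both groups stay under and recover, use 0.08 mg/ml again for the second round.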